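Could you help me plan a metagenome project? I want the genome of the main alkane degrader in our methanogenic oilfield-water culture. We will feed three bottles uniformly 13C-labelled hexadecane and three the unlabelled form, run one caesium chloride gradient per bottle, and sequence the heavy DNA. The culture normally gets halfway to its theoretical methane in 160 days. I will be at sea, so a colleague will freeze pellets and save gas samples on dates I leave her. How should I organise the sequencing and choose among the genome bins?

Your assembly depends on having enough heavy DNA, so settle the harvest dates first. Fully labelled hexadecane can be degraded many weeks later than unlabelled, despite carbon's small kinetic isotope effect. Freezing everything on day 160 could leave you sequencing mostly background.

Ask your colleague to take single controls on days 144, 160 and 184, which are 0.9, 1 and 1.15 times your usual duration. She should take single labelled bottles on days 168, 224 and 272, or 1.05, 1.4 and 1.7 times. These spacings are judgements based on sparse evidence, so keep the sequencing booking flexible until about day 320.

Have her record pressures and sample substrate-free bottles too. Before extraction, subtract their methane and divide by the theoretical 12.25 moles per mole of hexadecane. This also reveals whether your culture lagged.

Fractionate the labelled bottle nearest half conversion and the control that best matches it, regardless of age. Sequence corresponding heavy fractions, co-assemble and bin the reads, and prioritise bins enriched over that control. Distrust plateau samples, where cross-feeding spreads label.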